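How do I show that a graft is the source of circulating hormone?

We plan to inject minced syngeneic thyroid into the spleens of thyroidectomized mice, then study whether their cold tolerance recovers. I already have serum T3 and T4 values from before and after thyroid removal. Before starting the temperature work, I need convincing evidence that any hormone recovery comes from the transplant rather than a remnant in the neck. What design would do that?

Best answer: Look for normal T3 and T4 at about four weeks, followed by a fall after splenectomy. That requires a surviving graft, so reconsider the mincing. Thyroid cut to 0.2 mm is liable to disappear, and central hypoxia is the lesser danger because blood flow resumes in around two days. Use 0.7 mm pieces and a 20G needle, whose slightly smaller bore they will squeeze through. Success varies among labs, so verify follicle survival histologically in a few mice before building the hormone experiment on it.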